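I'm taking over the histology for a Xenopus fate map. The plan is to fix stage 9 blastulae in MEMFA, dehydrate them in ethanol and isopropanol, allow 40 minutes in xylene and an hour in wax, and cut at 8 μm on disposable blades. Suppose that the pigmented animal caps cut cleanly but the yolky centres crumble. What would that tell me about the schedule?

The failure would lie in the deepest, densest material. Overexposure can make a specimen break, but so can incomplete exchange of liquids, and a packed core is where exchange should finish last.

My reflex would be to say that xylene had made the yolk brittle. More probably, the yolk would still contain alcohol and have taken up too little wax. Shortening the clearing could then cost me even more vegetal cells.

So I couldn't conclude that I had overcleared. Yolky stages are reported to section better after overnight xylene, though that is one laboratory's observation. I would split a dehydrated batch between 40 minutes and 12–16 hours, give both one hour of paraffin at 65°C, and compare intact sections per embryo. If the longer clearing preserves the centres, the mapping embryos will be cleared overnight too.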